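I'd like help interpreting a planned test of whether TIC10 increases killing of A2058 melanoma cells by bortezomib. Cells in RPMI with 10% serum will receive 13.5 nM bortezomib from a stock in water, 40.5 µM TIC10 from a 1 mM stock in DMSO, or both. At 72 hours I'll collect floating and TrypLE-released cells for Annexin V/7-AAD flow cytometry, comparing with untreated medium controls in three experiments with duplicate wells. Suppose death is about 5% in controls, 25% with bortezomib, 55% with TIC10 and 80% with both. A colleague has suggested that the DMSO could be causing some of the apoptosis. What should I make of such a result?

Reaching 40.5 µM from a 1 mM stock is about a 25-fold dilution, so every TIC10 well will contain roughly 4% DMSO. That is forty times the customary 0.1%, and over 72 hours it can arrest growth and kill a substantial share of cultured cells. Your medium controls and bortezomib-only wells contain none, so the solvent is present exactly where you see the most death.

Independent killing by the two treatments would give roughly 65% death after allowing for background, so 80% looks encouraging. However, solvent stress could equally be sensitising the cells to bortezomib, and replication will not separate those explanations.

Make a more concentrated stock, for example 20 mM if solubility allows, which gives about 0.2% DMSO, and match that level in all four groups. If you must keep the present stock, add 4.05% DMSO alone and with bortezomib, although heavy toxicity may leave little to interpret.

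Your colleague is right. This result could not tell you how much killing TIC10 causes or whether it enhances bortezomib, so change the stock before running it.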